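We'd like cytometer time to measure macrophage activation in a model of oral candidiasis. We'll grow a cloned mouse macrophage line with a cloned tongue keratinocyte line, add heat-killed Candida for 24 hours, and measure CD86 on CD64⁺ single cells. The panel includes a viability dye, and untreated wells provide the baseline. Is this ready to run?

Sticky dead cells are the usual worry, but your viability dye lets you exclude them. I also paused at one marker defining a cell type in a new setting. That misleads when another lineage present carries the marker and is counted along with the target.

It happens in the infected mouse tongue, where Langerin⁺ dendritic cells are CD64-high. Four days of CSF1R blockade largely removes them while macrophage-like cells persist, so assumptions from other organs misidentify what was lost.

That confusion requires a second CD64-bearing population. Your wells contain just two known mouse lines, and keratinocytes don't express CD64. Although one line comes from tongue, a clone brings no dendritic cells with it. Go ahead and gate live CD64⁺ singlets as macrophages, using the panel as written.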